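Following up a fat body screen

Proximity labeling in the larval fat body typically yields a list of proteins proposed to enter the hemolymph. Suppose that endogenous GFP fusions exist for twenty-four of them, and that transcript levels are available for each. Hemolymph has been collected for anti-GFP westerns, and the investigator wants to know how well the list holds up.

Most people would run one abundant control and report the fraction confirmed. Yet tag interference, cleavage and background can hide perhaps half or more of real circulating proteins. That estimate is loosely established, so measure it locally. Blot at least five comparably tagged, known hemolymph proteins identically, spanning the candidates' abundance, size and processing. Calculate sensitivity, s, as controls detected divided by all controls tested. The false-negative rate is 1 − s. Compare confirmations with 24 × s: at 50% sensitivity, a flawless list yields about twelve. Blank lanes remain inconclusive, however abundant the transcript.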